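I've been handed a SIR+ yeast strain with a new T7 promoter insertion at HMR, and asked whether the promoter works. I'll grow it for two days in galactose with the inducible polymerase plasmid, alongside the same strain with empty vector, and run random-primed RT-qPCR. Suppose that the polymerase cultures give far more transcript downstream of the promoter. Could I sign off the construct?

Transcription by the yeast's own enzymes would be the usual objection, but the empty-vector culture measures that background.

I do notice that I'm taking one late reading of an induced process, which gives an initially suppressed signal time to recover. At HMR, T7 polymerase is repressed about 200-fold two hours after galactose is added to raffinose cultures, yet only a few-fold after prolonged growth in it. Anyone measuring the strength of silencing that way would badly underestimate it.

My cells may well leak too. But I'm asked only whether the promoter works, and escape from silencing can't make a dead promoter fire. Polymerase-dependent transcript answers that question whenever it appears. I'll keep the two-day galactose cultures, harvest once, and sign off the construct if the signal stands clearly above the empty-vector control.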